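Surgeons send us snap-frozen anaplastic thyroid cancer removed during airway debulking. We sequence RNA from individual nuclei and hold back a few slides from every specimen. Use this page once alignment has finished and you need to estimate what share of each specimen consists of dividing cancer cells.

Most analysts would first drop nuclei exceeding 5% mitochondrial counts. In cancers already dying before surgery, that can eliminate most malignant nuclei.

1. Cut at roughly 50% instead, so they survive for inspection.
2. Cluster, then check mitochondria-rich groups for lineage, proliferation and copy-number changes to identify cancer cells.
3. Stain the slides for cleaved caspase-3, which reveals death independently of nuclear extraction.
4. Keep supported groups and remove low-complexity, unidentifiable ones as probable damage.
5. Calculate the share with and without these nuclei, since 50% is only provisional.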